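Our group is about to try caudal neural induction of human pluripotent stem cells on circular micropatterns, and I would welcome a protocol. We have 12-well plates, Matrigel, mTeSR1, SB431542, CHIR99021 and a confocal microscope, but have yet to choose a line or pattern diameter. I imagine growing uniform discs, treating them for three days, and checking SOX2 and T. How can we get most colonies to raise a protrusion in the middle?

The important change is to treat the colonies before they become uniform discs. Full islands mostly turn into domes, so begin while patches of matrix are still bare. This is established for H9 cells seeded as aggregates on 350-µm islands, and I would adopt that combination.

Diameter matters too. Radial marker patterns appear from 150 to 700 µm, but central protrusions form at 200 to 350 µm. Circles of 500 to 700 µm give wide doughnuts.

1. Put aggregates onto the Matrigel islands at around 250,000 cells per well.
2. Feed with mTeSR1 the morning after, and inspect in the afternoon. Go ahead with islands that are half covered or more but still incomplete. That range is serviceable, without being a proven optimum.
3. That afternoon, exchange the mTeSR1 for DMEM/F12 supplemented with 1% N2, 2% B27, 1% nonessential amino acids, 1% penicillin and 0.1% 2-mercaptoethanol supplement. Add 10 µM SB431542 and 3 µM CHIR99021, and provide fresh medium every day for three days.
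4. On day three, view confocal stacks from the side. Count bells and rings rising locally from flat tissue as protrusions, and colony-wide bulges as domes. Expect better than nine in ten to protrude.
5. Read the markers as a separate result. A crowded, domed colony usually has central SOX2 and a T-positive border as well, so your proposed check would let it through.

Should domes appear after islands turn out to have been full, first try fewer cells or an earlier switch. When you later change line, diameter or seeding method, starting below confluence is still the best bet. Verify it by plating one suspension to reach about 50%, 70%, 90% and full coverage, inducing simultaneously, and trying the highest coverage that protrudes dependably.

For now, order 350-µm patterns and plan to induce H9 aggregates the day after plating.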